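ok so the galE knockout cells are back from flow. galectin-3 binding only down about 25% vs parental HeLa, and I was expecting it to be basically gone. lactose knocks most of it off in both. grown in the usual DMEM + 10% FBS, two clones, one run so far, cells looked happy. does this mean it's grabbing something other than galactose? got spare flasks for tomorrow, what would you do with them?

Probably not. My bet is that they're still making galactosylated glycans. Losing GALE cuts one supply of precursor but leaves the transferases working, so the cells can salvage galactose and GalNAc from serum glycoproteins, and 10% FBS supplies plenty. Even a reduced amount of ligand may give substantial binding. Lactose competition also says binding is through the usual carbohydrate site. Next likeliest is saturating galectin-3 hiding a bigger drop, then residual GALE, though two clones make that less likely.

Tomorrow I'd split parental and both clones into these conditions:

- Keep one set in 10% FBS as the reference.
- Move one to about 1 to 3% dialysed FBS, or serum-free medium if they tolerate it. Lowering the serum matters because dialysis leaves the glycoproteins behind.
- Give a third the same low-serum medium plus about 20 µM galactose and 200 µM GalNAc. Don't go to millimolar galactose, which can be toxic without GALE.

Allow three to five days for the old glycans to turn over. If binding collapses in the knockouts and returns with the sugars, while parental holds up, it's salvage.

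With the leftover cells, you can get a first answer the same day:

- Titrate galectin-3 in threefold steps, from roughly 0.3 to 30 µg/mL. If the gap widens at the low end, use that concentration from now on.
- Stain with RCA-I or ECL for galactose, and GSL-II for exposed GlcNAc. A nearly parental pattern means the galactose is still there.
- Run 50 mM lactose alongside 50 mM sucrose, and compare the lactose-sensitive signal between lines.

Detach with EDTA to spare the surface glycoproteins, and gate on live singlets, since galectin-3 clumps cells and dead ones stain brightly.

If low serum changes nothing, blot for GALE and check the edits for in-frame alleles. For a low-binding control in the meantime, treat parental cells with about 10 µM kifunensine for two to three days, which removes most of the N-glycan ligands. Before concluding that galactose is dispensable, compare with a transferase knockout such as MGAT1, which can't build those ligands whatever it salvages. Check that either control really is low in your flow assay at your galectin-3 concentration.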